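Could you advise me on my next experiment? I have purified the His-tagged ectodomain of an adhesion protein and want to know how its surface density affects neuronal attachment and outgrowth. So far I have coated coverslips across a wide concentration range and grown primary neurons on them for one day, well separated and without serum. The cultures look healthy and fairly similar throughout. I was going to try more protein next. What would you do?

I would remove the background before spending more protein. Glass can support neurons even under your conditions, apparently through material they release, so similar cultures may be hiding an active molecule. Not every lab sees this, so look at your cells on uncoated glass first. Then proceed as follows.

1. Order hexagonal arrays of 5 nm gold dots at spacings from 30 to 140 nm, verified by electron microscopy. At one protein per dot, molecules per µm² equal 1.155 × 10⁶ divided by the squared spacing in nanometers.
2. Seal the exposed glass with polyethylene glycol (PEG) silane. This matters most, and PEG-only samples must remain essentially cell-free.
3. Bind thiol-nitrilotriacetic acid to the dots and charge it with nickel.
4. Confirm that your tag is membrane-proximal, which sets the orientation. Incubate at 1 µg/mL in PBS overnight at 4°C, then give five 15-minute washes.
5. Plate alongside laminin controls, and score attachment and length independently, watching for thresholds.

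If you cannot get arrays, accept another surface only if its ligand-free version stays empty throughout the culture.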